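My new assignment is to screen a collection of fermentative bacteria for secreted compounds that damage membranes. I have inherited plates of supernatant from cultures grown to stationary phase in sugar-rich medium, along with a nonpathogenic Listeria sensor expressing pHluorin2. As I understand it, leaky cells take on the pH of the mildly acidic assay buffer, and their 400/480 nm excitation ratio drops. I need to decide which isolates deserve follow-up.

Most people would trust the buffer, add the supernatants as they are and read two wavelengths. Yet these cultures may finish at pH 4–4.5 with roughly 100 mM lactate. Even diluted by half with 200 mM MES, that can weaken the fluorescence and remove both excitation peaks. Dividing two points on a featureless spectrum could give me false negatives as well as false positives. Lactate at low pH is also lethal in its own right.

My order of work will therefore be as follows.

1. Above all, I neutralize with NaOH. The target is pH 6.2, although 5.5–6.5 will do for screening. Samples already there can be left alone.

2. I incubate samples 1:1 with buffered sensor for 30 minutes. Beside them go sterile medium, 10 µg/mL nisin for complete permeabilization, and neutralized supernatants of a producer and a non-producer.

3. I excite at 400, 440 and 480 nm and detect at 520 nm.

4. Before looking at any ratio, I require F440 to be lower than the average of F400 and F480. Cells permeabilized at pH 6.2 keep both peaks, so real hits should pass. Apparent negatives must pass too. Failures are invalid and go back for a pH measurement and retest, while weak or doubtful signals need a whole excitation spectrum compared with the controls.

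5. For accepted wells, I convert R = F400/F480 into percent intact, 100 × (R − Rnisin)/(Rmedium − Rnisin), and shortlist values of 50% or lower.

6. To find inhibitors that leave membranes whole, I top up each well with an equal volume of rich broth. I compare its gain in absorbance at 600 nm over four hours with untreated and antibiotic wells.

7. I retest the shortlist using new supernatants set exactly to pH 6.2, since leftover acidity might explain some hits.

Neither the mechanism nor the frequency of the spectral collapse is established, so I'll scan my controls both raw and adjusted. Even a sound negative speaks only for the sensor, dose and growth conditions I used.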